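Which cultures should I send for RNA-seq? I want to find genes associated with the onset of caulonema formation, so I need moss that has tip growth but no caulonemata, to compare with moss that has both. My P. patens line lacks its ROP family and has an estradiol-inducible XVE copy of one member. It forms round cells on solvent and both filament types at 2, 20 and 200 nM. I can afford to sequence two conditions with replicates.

Best answer: Most people would sequence solvent against 2 nM, but that contrast mixes caulonema formation with the recovery of polarity and elongation. The state you want probably lies below your lowest dose. Rescue can unfold entirely under 1 nM, with roughly a doubling between first tip growth and first caulonemata.

Run a pilot on 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Make protoplasts from tissue grown on about 1 nM, regenerate them for two days, transfer them, and score five days later. Sequence the closest pair of doses giving tip growth without and with caulonemata, under the same culture conditions.

Choose that pair under the microscope. RT-qPCR can be near its detection limit here, so similar readings do not imply equivalent cultures. Even the top plates may express less than the wild-type family total, so do not label them wild type. If 1 µM adds expression or rescue over 5 nM, also titrate between 1 nM and 1 µM.

These numbers rest on one construct, so let your pilot recentre them in twofold steps.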